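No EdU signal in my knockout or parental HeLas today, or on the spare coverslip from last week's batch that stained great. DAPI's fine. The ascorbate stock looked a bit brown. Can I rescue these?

Yes, very likely. Brown ascorbate has oxidised and won't reduce the copper, and your failed spare points to the click reaction. The incorporated EdU should still be intact.

- Soak off any mounted coverslips in PBS and wash three times. Hard-set mountant takes longer.
- Make fresh 100 mM sodium ascorbate (20 mg/ml in water) and use it at 10 mM, or follow your kit's amounts.
- Add it last to a new cocktail, apply immediately for 30 minutes in the dark, then wash and redo the DAPI.

Try the spare first, keeping the rest in PBS at 4°C. If it stays blank, check the imaging channel, then replace the dye azide and copper. Freeze single-use ascorbate aliquots at -20°C and bin any that turn yellow.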